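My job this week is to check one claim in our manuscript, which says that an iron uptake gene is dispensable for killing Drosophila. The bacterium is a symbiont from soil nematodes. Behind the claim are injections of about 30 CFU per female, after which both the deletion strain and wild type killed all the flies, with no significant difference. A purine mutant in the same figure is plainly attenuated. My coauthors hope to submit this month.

Thirty cells sounds tiny, but it left no survivors, so I have no evidence that it is low for this bacterium. A strain slightly short of iron might still swamp the fly's defenses. The purine mutant may simply be impaired enough to show up anyway, so it does not validate our negative.

I will try wild type at 30, 10 and 3 CFU, looking for about 90–95% mortality. The last dose needs caution, because Poisson sampling alone leaves exp(−3), or 5%, uninfected. At 10 CFU, virtually every fly gets bacteria.

Next I will inject both strains in parallel at the chosen dose and threefold above it, with 60 flies per group, and count deaths for about four days. Plating must confirm equal delivery. I will do log-rank tests dose by dose, give death times and surviving fractions, and repeat from separate cultures. Any defect should ideally disappear when we restore the gene.

If we submit before that is done, "dispensable" must become "no difference was detected after injection of 30 CFU."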